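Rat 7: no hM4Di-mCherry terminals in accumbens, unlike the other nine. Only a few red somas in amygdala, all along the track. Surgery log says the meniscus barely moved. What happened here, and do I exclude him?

That was almost certainly a failed injection, most likely a clogged tip, or otherwise an air bubble or leak. The stationary meniscus says little virus went in, and a few cells along the track wouldn't give visible accumbens terminals.

Yes, exclude him from the hM4Di group for insufficient expression. Apply the same histological criterion to all ten, blind to behavior, and report the exclusion. Don't move him into the controls, though you can show his data separately. If you've only viewed native fluorescence, anti-RFP on a spare series will document the failure.

Next time, eject a test droplet before and after each descent. If the meniscus stalls, withdraw, then clear or replace the tip and check for bubbles and leaks before reinjecting.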